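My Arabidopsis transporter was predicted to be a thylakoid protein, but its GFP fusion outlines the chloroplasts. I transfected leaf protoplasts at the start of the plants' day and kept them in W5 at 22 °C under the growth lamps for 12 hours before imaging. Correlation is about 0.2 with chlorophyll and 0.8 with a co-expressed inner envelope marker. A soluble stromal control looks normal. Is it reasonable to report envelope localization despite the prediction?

Yes, report that the fusion localizes to the envelope. Low chlorophyll overlap can mislead after dark incubation, when a thylakoid protein may be imported yet remain waiting in the stroma. Your cells spent the whole expression period under growth lamps during their normal day, so that explanation does not apply and no change of incubation is needed. Read the images as usual: a peripheral outline that closely follows the envelope marker supports envelope association. Show both correlations alongside the images, and reserve any claim of membrane insertion for biochemical tests.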